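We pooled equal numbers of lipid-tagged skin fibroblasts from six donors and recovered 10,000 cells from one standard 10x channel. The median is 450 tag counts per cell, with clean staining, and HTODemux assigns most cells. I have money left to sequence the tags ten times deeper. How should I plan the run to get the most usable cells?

Hold the order. Past an optimal depth, HTODemux can increasingly label singlets as doublets, so you could lose cells. About 100 counts usually suffices unless tags are noisy.

Run CellBouncer's demux_tags or deMULTIplex2 on your existing counts. Your recovery predicts 8% doublets, five-sixths of them between donors, so expect about 6.7% called. Check also for too few doublets and excess unassigned cells, and verify calls against donor genotypes.

Evidence on the optimum is thin. Downsample your tag reads and see whether HTODemux's doublet fraction climbs past expectation as depth rises.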